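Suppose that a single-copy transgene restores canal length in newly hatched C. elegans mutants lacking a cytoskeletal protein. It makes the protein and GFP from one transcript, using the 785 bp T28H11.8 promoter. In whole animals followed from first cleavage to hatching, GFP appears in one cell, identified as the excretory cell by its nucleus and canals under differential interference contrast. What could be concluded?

The inference rests on a promoter standing for a cell type. Such shorthand fails when other cells share the label, as in inflamed mouse skin, where cells bearing a neutrophil marker also display macrophage markers and get counted as macrophages. It likewise weakens rescue by pgp-12, whose activity in other embryonic tissues offers another source of protein while the canals grow.

That explanation needs a second expressing population. Here the rescuing transcript itself is followed through the entire period before scoring, and the only cell marked is identified independently by anatomy. The ordinary reading therefore holds. Report that expression in the excretory cell is sufficient to restore canal outgrowth, supporting a cell-autonomous role.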